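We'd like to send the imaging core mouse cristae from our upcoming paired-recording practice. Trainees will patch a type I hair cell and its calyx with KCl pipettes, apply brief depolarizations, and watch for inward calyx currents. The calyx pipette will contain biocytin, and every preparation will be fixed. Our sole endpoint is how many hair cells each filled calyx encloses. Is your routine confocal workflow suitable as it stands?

Your stimulating electrode will lie beside a membrane sensitive to its contents, so a lost seal could let commands act on that membrane directly. With trainees, this may well happen. The calyx would then show graded fast and slow currents, probably from expelled K+, that could pass for transmission from an intact hair cell.

To mislead you, though, those currents would have to enter your conclusion. Your endpoint is anatomical, the label arrives through the other pipette, and tissue is fixed whatever the traces show. A calyx encloses the same number of cells whichever source produced its current.

Please go ahead as planned. We'll label with fluorescent streptavidin, counterstain the hair cells, and collect stacks through each filled ending for counting.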